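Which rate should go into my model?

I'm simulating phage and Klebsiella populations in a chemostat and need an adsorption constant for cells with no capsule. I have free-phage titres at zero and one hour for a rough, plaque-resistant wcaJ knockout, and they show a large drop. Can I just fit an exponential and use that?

Drops like yours can arise when a knockout loses its bulk capsule but keeps high-molecular-weight polysaccharide. Another equally rough mutant might bind hardly anything, so your constant could badly overstate capsule-free adsorption.

Before fitting, add a mutant in a different capsule gene and match cell densities. At 10 and 60 minutes, calculate the bound fraction as 1 − (free titre / simultaneous cell-free titre). Examine both strains' extracted polysaccharide on an alcian blue gel, and fit a strain without detectable large polymer. Not every lab sees retention, so verify it in yours.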